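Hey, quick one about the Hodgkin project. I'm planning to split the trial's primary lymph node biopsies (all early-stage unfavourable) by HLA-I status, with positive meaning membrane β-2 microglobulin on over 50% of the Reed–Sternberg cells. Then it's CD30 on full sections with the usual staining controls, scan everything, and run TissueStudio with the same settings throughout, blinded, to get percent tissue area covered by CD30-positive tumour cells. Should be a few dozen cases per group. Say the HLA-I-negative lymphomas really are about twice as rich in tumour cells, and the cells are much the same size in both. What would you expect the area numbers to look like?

I'm starting from what this kind of area analysis is best suited to, which is solid tumours with cohesive blocks of malignant cells. It relies on the marker picking out tumour, on true signal comfortably exceeding background, and on the outlined tissue representing the lesion. Hodgkin lymphoma has scattered tumour cells making up perhaps a few percent of the tissue, so I want to check those assumptions. Scattering itself does no harm, because area fraction still follows cell number times cell size, and large, strongly CD30-positive cells are good targets for segmentation.

Specificity is my first question, since reactive immunoblasts also express CD30. A shared background would compress the ratio: true values of 1% and 2%, each with an extra 0.2%, would give about 1.8-fold. To bring that down to 1.5-fold, the false signal would have to equal all the tumour signal in the poorer group. That seems unlikely, as immunoblasts are usually smaller and weaker staining, and a look at the classification overlays would reveal it.

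Then I wonder about the denominator, because a partly infiltrated node contributes uninvolved tissue. To erase the difference, the HLA-I-negative biopsies would need to be only about half as extensively involved as the positive ones, across dozens of cases. These are diagnostic nodes from the same clinical risk group, and such nodes are usually largely effaced. Residual normal tissue and sclerotic bands should add scatter, but I see no reason for an imbalance that large.

So I'd expect the CD30-positive area to be about twice as high in the HLA-I-negative group, perhaps slightly less because of background. As a rough illustration, the medians might be 2% versus 1%, with right-skewed, overlapping distributions and a few very tumour-rich cases. With similar cell sizes, you can reasonably read that ratio as the difference in tumour-cell abundance.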